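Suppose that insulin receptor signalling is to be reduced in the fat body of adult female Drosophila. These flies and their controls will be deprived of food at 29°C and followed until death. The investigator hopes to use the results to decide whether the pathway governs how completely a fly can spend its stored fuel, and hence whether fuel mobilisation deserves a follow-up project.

Survival alone cannot settle this, because the medium also matters. In one genotype at least, females starving at 29°C die earlier on phosphate-buffered saline medium than on mineral agar, which sustains them for up to about ten days.

Put both groups on 2% agar containing just the ions, trace metals and acetic acid buffer from the published holidic diet. Even there, death does not demonstrate depletion, so measure triglyceride and glycogen in fed and dying flies. Pursue incomplete mobilisation if one group dies with more of its stores unspent.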